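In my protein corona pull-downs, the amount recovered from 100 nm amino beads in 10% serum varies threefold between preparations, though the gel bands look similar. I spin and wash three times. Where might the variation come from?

Most likely you're recovering different amounts of beads. Similar bands at different intensities suggest the same corona on fewer particles. Assuming these are polystyrene, they are barely denser than the medium and pellet poorly at 100 nm. Losses also compound: keeping 70% rather than 93% at each of four spins gives you a threefold difference.

Next I'd suspect variable aggregation, since amino beads readily clump in serum and clumps pellet much better than single beads. Check by DLS after incubation, and standardise by adding dispersed beads to serum while mixing, at a fixed ratio. Serum carryover or incomplete elution comes third, although carryover should show as stronger albumin. Use one serum lot, preclear it at your pull-down speed, move to a fresh tube for the last wash, and elute in 2% SDS at 95 °C for five to ten minutes.

To tell these apart, run three preps side by side with a serum-only blank, saving every supernatant. Measure beads in the supernatants and the resuspended final pellet against a stock dilution series, using fluorescence if they're labelled or turbidity as a rougher guide. If protein per bead is constant, recovery is your problem. Substantial protein in the blank points to serum aggregates or tube binding.

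For the next attempt, use low-binding tubes and start at about 20,000 g for 30 to 45 minutes, extending the spin if beads remain suspended. Point the hinges outward so you can find the pellet, leave the same small volume behind each time, and resuspend fully. If recovery stays poor, use an ultracentrifuge, or try one spin through a sucrose cushion if your beads are a denser material such as silica. Polystyrene floats on the usual cushions.

Report protein per recovered bead mass, and spin the beads out of the eluate before assaying, as they scatter light. BCA tolerates the SDS, provided you take that aliquot before adding reducing agent or dye.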